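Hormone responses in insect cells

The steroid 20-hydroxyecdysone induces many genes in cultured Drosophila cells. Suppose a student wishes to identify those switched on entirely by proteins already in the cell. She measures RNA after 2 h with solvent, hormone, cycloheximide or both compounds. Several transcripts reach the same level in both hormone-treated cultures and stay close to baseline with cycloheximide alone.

Such measurements arise from synthesis and decay summed over the whole incubation. Early suppression followed by recovery can therefore resemble uninterrupted induction, even with a flat inhibitor control.

The student should find each transcript's onset, sample all four cultures then and later, and calculate 1 − (both − solvent)/(hormone − solvent) on a linear scale. Values consistently below 0.2 support immediate early status. Early values of 0.2–0.8 suggest second phase induction despite eventual equality. Evidence for this recovery comes from mammalian heart cells, so she should look for it in her own curves.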